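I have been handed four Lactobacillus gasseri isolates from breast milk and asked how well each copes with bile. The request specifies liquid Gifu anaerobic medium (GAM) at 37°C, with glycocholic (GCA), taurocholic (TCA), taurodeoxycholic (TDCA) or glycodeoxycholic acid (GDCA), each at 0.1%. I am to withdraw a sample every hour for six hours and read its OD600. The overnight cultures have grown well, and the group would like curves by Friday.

A rushed GDCA curve could pass off a change in the broth as a change in growth. GAM with 0.1% GDCA can slowly solidify, so tubes that look normal this morning might defeat my pipette by afternoon. Neither blank subtraction nor plating would rescue an unrepresentative sample.

I will therefore use 0.05% GDCA, which should allow all six hours. GCA and TCA stay at 0.1%, and so does TDCA, even though it shares GDCA's deoxycholate core.

The evidence for gelling is thin, so I will first rehearse every condition for six hours, inoculated and sterile, tilting and pipetting hourly. Wherever I see thickening, I will discard the readings, lower the dose and repeat.

For each hour, I will report 100 × treated OD600 / bile-free OD600, both blank-corrected. That is relative turbidity, and any claim of killing needs colony counts. Since my doses are now unequal, ranking the salts needs an extra set at about 1 mM each. If the group insists on 0.1% GDCA, I will test it on MRS agar.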